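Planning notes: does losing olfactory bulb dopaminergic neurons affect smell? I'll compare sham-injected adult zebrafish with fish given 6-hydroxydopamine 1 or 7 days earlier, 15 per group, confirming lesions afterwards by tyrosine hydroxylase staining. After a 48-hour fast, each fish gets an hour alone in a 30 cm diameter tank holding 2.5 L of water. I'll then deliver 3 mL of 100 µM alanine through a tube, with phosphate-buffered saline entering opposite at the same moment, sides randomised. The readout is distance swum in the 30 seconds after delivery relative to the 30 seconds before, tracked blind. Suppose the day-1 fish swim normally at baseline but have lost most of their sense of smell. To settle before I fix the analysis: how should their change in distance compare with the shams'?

Following the alanine from the tube, you deliver 0.3 µmol, which would give 0.12 µM if fully mixed. Mixing will be incomplete at 30 seconds, so the fish meets a plume, roughly in the low micromolar range, that a healthy nose can detect. Little will be lost to uptake or breakdown that quickly, but some may stay in the tubing or never reach the fish. With a primed tube, water only about 3.5 cm deep and a moving fish, this should mainly add scatter to both groups.

The alanine also reaches taste buds, which a bulb lesion spares, so could taste keep the response looking normal? It would have to drive most of the extra swimming on its own. In zebrafish, searching in response to dilute amino acids depends mainly on smell, while taste matters more for accepting food at close range. A fish beside the outlet might taste the stronger solution, but that is more likely to leave a small residual response than to reproduce the sham one.

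Finally, the tracker counts all movement, including any reaction to the inflow. The opposite saline stream balances side cues but does not subtract this from total distance. Both groups get the same disturbance, however, and gentle delivery after an hour's settling is unlikely to swamp a fasted fish's response to a food odour. Normal baseline swimming also keeps the denominators comparable.

You should therefore expect a clearly smaller increase in the day-1 fish. Shams should have an after-to-before ratio above 1, and lesioned fish should sit nearer 1, though residual smell, taste and flow may keep them slightly above it. Make the direct comparison of that ratio, or its logarithm, between day-1 fish and shams your planned test, without requiring the lesioned response to be zero.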